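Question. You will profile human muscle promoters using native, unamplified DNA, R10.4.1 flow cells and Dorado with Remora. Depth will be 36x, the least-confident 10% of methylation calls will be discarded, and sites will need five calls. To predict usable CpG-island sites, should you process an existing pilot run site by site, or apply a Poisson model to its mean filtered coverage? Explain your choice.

Model answer. PCR bias against islands can be dismissed because the DNA is unamplified.

What matters is that observations must look unambiguous to be counted. When some real cases are inherently indistinct, rejection falls mainly on them. For example, keeping only beads that draw clean circles on rotary enzymes discards many working motors and can skew the measured speed.

The indistinct cases here are probably sites that the caller struggles with on almost every read. The Poisson model gives all sites the same prospects, so it will promise too many. It predicts under 1% additional dropout, whereas islands can lose around 10%, though that figure is provisional. Unmethylated sites apparently bear most of the loss, so promoters may also look too methylated.

Use the pilot site by site. With the confidence threshold fixed across the genome, count the sites that filtering takes from five or more calls to four or fewer. Express this as a fraction of all sites, separately for islands, GC bins, and CpG-rich and CpG-poor promoters. Add ordinary low-coverage losses to obtain the prediction.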